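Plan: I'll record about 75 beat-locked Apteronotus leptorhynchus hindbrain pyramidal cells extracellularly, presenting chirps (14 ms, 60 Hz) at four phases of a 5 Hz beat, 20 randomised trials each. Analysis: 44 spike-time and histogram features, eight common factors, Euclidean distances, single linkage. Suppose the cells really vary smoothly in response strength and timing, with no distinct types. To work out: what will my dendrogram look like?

Let's start with a smooth cloud of cells and ask whether any step can tear a gap in it. First we keep only beat-locked cells, leaving the weakest responders behind. If we draw strength as radius and preferred phase as angle, we have removed the centre. With smoothly spread phases, the remaining ring or arc is still connected. To get two islands, we would need phases concentrated in opposite directions. Real ON and OFF pyramidal cells can do that, but it would be a departure from the continuum we're assuming.

Next we turn spikes into histograms and 44 features. Twenty trials leave some noise, which mostly blurs positions. A feature could introduce a jump, as when phase wraps from 360 degrees to zero, but it would have to dominate a retained factor to split the cloud. One such feature among 44 is unlikely to, and coding phase as sine and cosine avoids it. We then keep eight factors, discarding feature-specific variance. That is a linear projection, so a connected cloud stays connected.

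Finally, we calculate distances, and single linkage keeps only the shortest bridge between groups. With 75 points in up to eight dimensions, we will have chance gaps, but the largest will usually lie at the sparse edges. Splitting off a large group requires every bridge to it to be long, whereas isolating one unusual cell is easy. The dense region therefore joins first and collects its neighbours one after another.

So we should expect a lopsided comb or staircase: one growing cluster, a few small twigs, many closely spaced merge heights and a handful of outliers joining last. Cutting it will usually give one large group plus singletons or pairs. That fits our continuum, although overlapping types would also chain, so the shape alone cannot prove that types are absent.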